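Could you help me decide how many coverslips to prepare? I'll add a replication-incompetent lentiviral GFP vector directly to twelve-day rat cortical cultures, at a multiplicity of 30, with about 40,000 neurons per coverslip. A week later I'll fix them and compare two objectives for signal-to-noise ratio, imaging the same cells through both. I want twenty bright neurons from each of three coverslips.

Your numbers depend on a large particle reaching well-established cells, and anything wrapped around a target can cut the yield. At this age, neurons have a hyaluronan-rich matrix that probably keeps vector from some of them. That is why people who need high coverage add hyaluronidase.

For the loss to hurt you, though, either the dark cells would have to enter your measurement, or too few bright ones would have to remain. You are comparing lenses, with each cell as its own control, so it doesn't matter which neurons get labelled. And if a third or even half stay dark, you will still have thousands from which to pick twenty.

Prepare your three coverslips, with the usual spare for breakage. Add the vector alone as planned, and fix after seven days.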